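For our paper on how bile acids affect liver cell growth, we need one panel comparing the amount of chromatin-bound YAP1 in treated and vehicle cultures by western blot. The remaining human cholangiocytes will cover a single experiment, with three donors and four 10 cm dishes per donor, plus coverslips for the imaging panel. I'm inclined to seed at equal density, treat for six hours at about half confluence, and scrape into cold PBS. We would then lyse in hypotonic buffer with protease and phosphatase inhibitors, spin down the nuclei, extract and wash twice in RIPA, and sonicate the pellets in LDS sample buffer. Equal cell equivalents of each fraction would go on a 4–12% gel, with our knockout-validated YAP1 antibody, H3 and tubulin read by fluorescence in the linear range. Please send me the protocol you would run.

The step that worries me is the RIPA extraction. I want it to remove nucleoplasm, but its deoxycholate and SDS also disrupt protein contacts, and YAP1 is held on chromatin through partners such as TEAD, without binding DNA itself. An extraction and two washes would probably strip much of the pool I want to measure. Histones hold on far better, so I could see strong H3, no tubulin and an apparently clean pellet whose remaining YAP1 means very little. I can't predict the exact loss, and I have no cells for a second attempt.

What matters is whether an indirect contact will last from lysis to the final spin. Even gentle washing dilutes the free pool and lets bound protein dissociate, so I cannot assume that it will. A reversible crosslink made in intact cells protects against that loss.

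I will keep the seeding and treatment, then rinse one treated and one vehicle dish per donor and give each 6 mL of fresh 1 mM DSP in PBS for 30 minutes at room temperature. After a 15-minute quench with 180 µL of 1 M Tris pH 8.0, I will rinse and fractionate as proposed, withholding reductant until the samples are heated in LDS with DTT at 70°C for ten minutes. Equal cell equivalents of these pellets will supply the panel, described as chromatin-associated because insolubility alone does not prove binding.

Washout is not equally severe in every laboratory, so the remaining dishes will go through without DSP to gauge mine. I will also compare the direction of the change with the matched coverslips.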